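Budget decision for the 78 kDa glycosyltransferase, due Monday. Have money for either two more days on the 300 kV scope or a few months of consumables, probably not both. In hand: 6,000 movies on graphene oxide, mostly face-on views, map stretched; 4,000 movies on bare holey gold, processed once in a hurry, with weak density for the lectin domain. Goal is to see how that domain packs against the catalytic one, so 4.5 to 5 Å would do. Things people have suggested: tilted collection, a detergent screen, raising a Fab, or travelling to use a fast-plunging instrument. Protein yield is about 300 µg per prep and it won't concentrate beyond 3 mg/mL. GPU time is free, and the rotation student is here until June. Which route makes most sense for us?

Reprocess the gold data before Monday, and take the consumables unless that changes the picture. Weak lectin density could mean interface damage, flexibility or just hurried processing, but it may hide an intact minority in the views you lack.

1. Repick with Topaz and run 2D classification on the full stack. Remove the big classes lacking the lectin domain and repeat with more classes until no new complete views appear. Keep even small classes showing that domain and secondary structure, since 3D classification may separate them less cleanly. If they add views, refine them with the intact graphene oxide particles, checking that the domain stays clear. Docking predicted domains into that map may already answer your question.

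2. If it falls short, have the student screen detergents on holey gold, starting with 0.01 to 0.05% fluorinated octyl maltoside and about 0.002% LMNG. At 3 µL per grid, one prep gives roughly 30 grids at 3 mg/mL. CHAPSO usually needs more concentrated protein than you can reach. Keep some money back for screening and a short collection.

3. Choose the scope days instead if intact new views appear but are too few, or if you have no other way to collect later. Collect untilted on gold in thin ice, sizing the run from your intact yield per movie. If only graphene oxide shows a solid lectin domain, tilting those grids is an option, but it costs signal, so trial 30 to 35 degrees first.

I'd hold fast plunging in reserve, as it often needs concentrated sample too. Raising a Fab is too slow and costly for now, and it could alter the packing you want to see.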